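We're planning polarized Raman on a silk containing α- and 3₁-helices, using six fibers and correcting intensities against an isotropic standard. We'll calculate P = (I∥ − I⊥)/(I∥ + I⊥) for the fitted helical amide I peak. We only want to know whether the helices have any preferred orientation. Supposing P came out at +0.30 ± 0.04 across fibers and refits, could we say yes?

Most people would ask whether your optics favor one polarization, but the isotropic standard covers that.

More interesting is that your number pools two populations, and pooling misleads when one offsets the other. An attentive mouse's habit of changing its choice after errors, for instance, can vanish among trials in which it idly picks the same side. In silk, aligned α-helices give positive amide I values and aligned 3₁-helices negative ones, which probably explains how ordered fibers can read zero.

That trap needs a near-zero reading to be taken as randomness. Yours would be well clear of zero, and no mixture of randomly oriented helices can produce that, since each contributes zero. Partial cancellation may have shrunk your value, but cannot have created it. So yes, go ahead with amide I and report preferred orientation.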